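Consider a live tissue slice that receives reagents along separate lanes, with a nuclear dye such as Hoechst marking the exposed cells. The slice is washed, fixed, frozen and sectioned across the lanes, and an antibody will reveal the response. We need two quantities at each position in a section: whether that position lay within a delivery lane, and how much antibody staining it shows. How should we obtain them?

Local delivery creates a dye pattern that can survive fixation and sectioning. However, the dye is noncovalently bound, and the cells are now permeable. Adding liquid can therefore let residual dye label every nucleus. This mechanism is likely but untested, so check for spreading by imaging a spare section dry and then wet. Because immunostaining requires liquid, one final image cannot reliably supply both quantities. It follows that you should image the dye dry, before any buffer or mountant, then immunostain, align by tissue landmarks, and measure the response within lanes defined on the dry image.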